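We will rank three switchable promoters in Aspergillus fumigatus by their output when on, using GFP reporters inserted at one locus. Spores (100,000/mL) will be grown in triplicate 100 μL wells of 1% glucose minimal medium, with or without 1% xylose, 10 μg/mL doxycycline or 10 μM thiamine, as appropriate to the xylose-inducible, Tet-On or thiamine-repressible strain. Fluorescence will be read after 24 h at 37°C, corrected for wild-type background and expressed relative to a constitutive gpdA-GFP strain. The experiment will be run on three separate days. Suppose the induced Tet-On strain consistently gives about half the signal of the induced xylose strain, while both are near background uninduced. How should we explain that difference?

Your readout is fluorescence per well, so I would first ask whether the wells contain similar amounts of fungus. The strains receive different additives, and dividing both by one gpdA value wouldn't cancel a growth difference.

Doxycycline would have to roughly halve biomass to explain the gap. At 10 μg/mL, A. fumigatus generally tolerates it well, so I would expect a small effect at most. It also absorbs little at GFP's usual blue excitation and green emission wavelengths. Xylose doubles the available sugar, but both cultures already have 1% glucose, which is used preferentially and is unlikely to be so limiting by 24 h that xylose doubles growth. Thiamine is absent from both conditions being compared. Reading the gpdA strain with each additive would show any modest contribution from the medium.

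With the same reporter at the same locus, and both strains near background when off, the likeliest explanation is that the xylose promoter really gives about twice the output of your Tet-On system under these conditions. I would rank it higher and state the doses and 24 h endpoint, since accumulated GFP reflects induction speed as well as strength, and a single dose doesn't establish either system's maximum.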